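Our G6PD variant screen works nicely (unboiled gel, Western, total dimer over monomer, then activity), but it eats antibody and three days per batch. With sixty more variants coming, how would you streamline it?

I'd move activity to the front, run it in 96-well plates, and replace most Westerns with direct detection in the gel.

I'd also drop total dimer over monomer, which can rank the worst variants first. Active human G6PD mostly dissociates on unboiled SDS gels, while variants with impaired structural NADP+ binding can persist as a slower, defective dimer. Score the monomer and each dimer band separately as fractions of their sum, and flag excess slow dimer relative to wild type. This may not hold in every lab, so check it against your existing blots and activities.

Express and lyse in plates, about twenty variants per batch, with wild type, empty vector and a known poor variant (ideally K403Q) each time. Follow absorbance at 340 nm in 50 mM Tris pH 8, 10 mM MgCl2, 1 mM G6P and 0.2 mM NADP+, using two lysate dilutions. Run the gels that afternoon from the same lysates.

If you express tagged protein in bacteria, use magnetic affinity beads and load 1 to 2 µg for a rapid Coomassie stain. That gives you band fractions and specific activity within a day of harvest, without antibody. For mammalian lysates, a fluorescently labelled HaloTag or SNAP-tag fusion is worthwhile if the variants aren't cloned yet. Check either route against five or six variants you've already scored.

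If you'd rather keep the Western, use 26-well gels, rapid transfer and a one-hour primary incubation in a sealed pouch with 2 to 3 mL. Diluted antibody can usually be reused a few times.

Assay every variant, since a normal gel doesn't establish normal function. Save sizing runs and melting curves for your best hits and any variants with shifted bands or plenty of dimer but little activity.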